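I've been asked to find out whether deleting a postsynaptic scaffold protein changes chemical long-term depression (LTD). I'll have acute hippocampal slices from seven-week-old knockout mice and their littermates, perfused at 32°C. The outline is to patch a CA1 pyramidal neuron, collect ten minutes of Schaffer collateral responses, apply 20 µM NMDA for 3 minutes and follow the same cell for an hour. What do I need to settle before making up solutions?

Mainly, I need to settle how the pulse ends. My instinct is to wash out the NMDA and wait, but people who work with this preparation find that even this dose leaves some neurons permanently depolarized. If I discard those, I may be comparing only the hardiest cells of each genotype, and the selection could differ between genotypes.

So these are my steps.

1. I'll make all the artificial cerebrospinal fluid with 1.3 mM MgCl₂, in place of our 1.0 mM, and 1 mM sodium ascorbate. Both help cell health in everyday use.
2. I'll prime a separate line with the NMDA receptor antagonist APV at 100 µM, keeping it out of the bath during baseline and induction, when it would prevent LTD.
3. The moment the 3 minutes of NMDA are up, I'll switch to APV for 5 minutes, then return to drug-free solution. This is the step I mustn't fumble.
4. I'll run time-matched cells of both genotypes with APV alone.
5. I'll log every cell that receives a treatment and report the losses in all four groups.

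LTD still develops when APV comes afterward. A typical cell depolarizes strongly, fires for a few minutes and repolarizes, and its evoked currents are roughly 30% smaller an hour later. That gives me something to expect from the littermates.

Why do the others fail? Their receptors might stay active after the pulse, or the pulse might simply overwhelm cells already weakened by slicing or patching. Nobody has set this recipe against plain washout for cell loss or LTD size, so I need my own tally of losses.

If cells keep failing, I'll shorten or weaken the pulse for both genotypes and confirm that the littermates still show LTD. Tomorrow I'll start by plumbing in the APV line.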